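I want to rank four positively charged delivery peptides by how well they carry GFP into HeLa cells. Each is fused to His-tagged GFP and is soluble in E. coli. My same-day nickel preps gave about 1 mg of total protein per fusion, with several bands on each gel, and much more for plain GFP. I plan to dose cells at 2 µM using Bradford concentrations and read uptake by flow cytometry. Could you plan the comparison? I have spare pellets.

A ranking made from these stocks could reflect purity more than delivery. Bradford counts contaminants too, so a stock that is one-third target supplies one-third of the intended dose. Cationic fusions often escape nickel resin despite being soluble, possibly because their tags are hidden, leaving an eluate rich in host proteins. Remake the stocks first, using sarkosyl to improve capture.

1. Break the spare pellets, including plain GFP, in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Reserve some of each lysate for untreated purification.
2. Before any centrifugation, combine nine parts lysate with one part 2% sarkosyl in the same buffer. Rock this 0.2% mixture at room temperature for 15–18 hours. This is the essential change, and shorter or colder versions are unvalidated.
3. Clarify for 45 minutes at 15,000 × g and 4°C. Filter at 0.45 µm and then 0.22 µm.
4. Load the nickel column and wash with the Tris and salt buffer. Elute with a linear gradient into that buffer plus 500 mM imidazole and 0.2% sarkosyl.
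5. Dialyze thoroughly into detergent-free buffer, such as 166 mM sodium bicarbonate pH 8.0. Leftover detergent could disturb cell membranes, so include the final dialysis buffer as a cell control.
6. Blot the treated and untreated flow-throughs and washes. Support for the method comes from only a few scaffolds, so confirm that losses fall for your constructs.
7. Estimate purity on a gel, and calculate target mass as total protein multiplied by fractional purity. Look for clipping, since GFP that has lost its peptide still glows. If you find it, try a shorter or colder incubation.
8. Check aggregation by dynamic light scattering and measure fluorescence per mole of target.

Then dose equal molar amounts of intact fusion, remove or quench surface-bound protein, and correct the cytometry signals for brightness before ranking.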